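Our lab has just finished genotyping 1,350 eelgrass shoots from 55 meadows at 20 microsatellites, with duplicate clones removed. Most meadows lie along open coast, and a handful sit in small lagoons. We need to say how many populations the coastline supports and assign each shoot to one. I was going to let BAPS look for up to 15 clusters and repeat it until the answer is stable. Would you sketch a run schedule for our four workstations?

Plan the schedule around scores, because a stable answer can still be a poor one. A limit of 15 forces BAPS to begin with broad groupings, from which a subtly different lagoon population may never emerge.

First, treat each meadow as a group and cluster those, say ten times with a limit of 30. This is a much easier search. Its best log marginal likelihood is the minimum you should accept, since the shoots themselves could be divided in just that way.

Next, give your workstations limits of 100, 300, 500 and 800 for replicated shoot-level runs. Leave the samples, loci and likelihood model untouched. Add a run beginning from the meadow solution if your installation offers that.

Finish when the best score is at least the meadow score and higher limits add nothing. Flattening out beneath it does not count. Those particular limits rest on little evidence, so follow your own scores.

Use the winning partition, look at where it disagrees with the meadow solution, and publish the limits alongside the scores from both levels.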